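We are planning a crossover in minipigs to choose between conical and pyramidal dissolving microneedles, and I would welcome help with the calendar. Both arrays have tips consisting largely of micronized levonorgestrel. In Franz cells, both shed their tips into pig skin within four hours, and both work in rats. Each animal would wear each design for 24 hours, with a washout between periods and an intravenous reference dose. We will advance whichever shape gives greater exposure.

Establish wear time for both shapes in live minipigs before fixing the crossover calendar. Try one, two and three days under the intended dressing, extending if drug is still leaving the patches. If you cannot run a pilot, build these durations into the main design.

Franz cells keep skin wet, and rat skin is thin. On a minipig, tips dominated by a poorly soluble steroid may stay joined to their base for days. Your one-day comparison could therefore rank two nearly empty depots.

At each removal, photograph the needles under magnification and assay the array, dressing and a surface swab. Collect blood immediately beforehand, at short intervals afterward, every day through the first week and weekly thereafter. For each shape, take the minimum tolerated duration at which the tips are lost, recovered drug stabilizes and plasma levels carry on. Then compare plasma curve areas per milligram loaded, divided by the intravenous area per milligram injected.

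Experience covers few formulations, so two days may not suffice. If tips survive, use in vivo imaging to check penetration as well.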